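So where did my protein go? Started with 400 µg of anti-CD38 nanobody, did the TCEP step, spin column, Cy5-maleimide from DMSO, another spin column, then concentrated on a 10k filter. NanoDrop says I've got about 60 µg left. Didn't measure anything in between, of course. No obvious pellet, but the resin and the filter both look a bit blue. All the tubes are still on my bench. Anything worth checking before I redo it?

I'd suspect the 10k filter first, since a 15 kDa nanobody can stick or slip through, then the columns. Blue alone could just be free dye.

Run every saved fraction beside starting material on a gel, imaging Cy5 before Coomassie.

- If it's in the filtrate, reconcentrate on a 3k filter.
- Soak the membrane in buffer with 0.05% Tween 20 to recover adsorbed protein.
- Elute both columns again and check their cutoff, as 40k resin retains nanobodies.
- Spin the reaction tube hard and check for blue precipitate.

Check the NanoDrop calculation too, using your nanobody's extinction coefficient and subtracting about 5% of A650 from A280.

Next time, use 7k columns and two to three equivalents of sulfo-Cy5-maleimide, keep DMSO below 5%, skip concentrating, and measure after each step. If you find more than one bound dye per engineered cysteine, try just 5 minutes of TCEP at room temperature, since a large excess can open the internal disulfide and might leave the protein sticky.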